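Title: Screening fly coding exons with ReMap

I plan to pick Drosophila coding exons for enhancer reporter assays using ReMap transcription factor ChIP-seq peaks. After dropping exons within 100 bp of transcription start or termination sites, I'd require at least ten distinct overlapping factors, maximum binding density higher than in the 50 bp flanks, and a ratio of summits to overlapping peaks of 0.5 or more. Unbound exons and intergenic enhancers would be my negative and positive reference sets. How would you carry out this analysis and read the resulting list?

I would put ReMap and the annotation on dm6, merge redundant coding exons, and apply your end exclusion across all isoforms. Then count each factor once, leaving out general transcription machinery, and calculate your density and summit measures.

Resolution looks adequate. Peaks and typical fly exons both span roughly a few hundred bases, so overlap alone would admit neighbouring sites, but summits are usually good to roughly 50 bp. Requiring half of them inside the exon, with density above the flanks, should remove most spillover. Exons of a kilobase or more pass more easily, so check that their summits cluster.

An exon could also be recovered because it was crosslinked to factors bound elsewhere. To dominate your list, such contacts would have to give focused exonic summits for many factors at most candidates. Capture through a loop needs both a contact and additional crosslinking, so it should generally be weaker than recovery of the bound site. Some passengers will survive, but they will cost you a few constructs, and the reporter tests the sequence away from those contacts anyway.

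Finally, ten factors is only a few percent of the several hundred in the fly catalogue, pooled across stages and tissues. Highly accessible regions can reach that easily, so very large counts needn't mean stronger enhancers or simultaneous occupancy. This affects ranking more than the validity of the screen.

I would go ahead, ranking by summit clustering, matching motifs, and binding and accessibility in cells resembling your reporter system. Match unbound exons for length, GC content and host gene expression, and score the intergenic enhancers in comparable windows to see how many known positives your thresholds retain. Read the list as exons with locally concentrated factor occupancy, probably enriched for enhancers, and clone candidates from across the ranking alongside both reference sets to find which are active.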